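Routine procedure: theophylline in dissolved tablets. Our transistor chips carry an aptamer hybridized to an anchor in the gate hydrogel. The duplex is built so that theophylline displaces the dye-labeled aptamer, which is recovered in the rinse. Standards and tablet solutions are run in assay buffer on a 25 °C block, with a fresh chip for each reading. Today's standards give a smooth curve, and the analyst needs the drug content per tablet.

Screening across temperatures matters when an aptamer stays tethered and signals a neutral target by refolding, since its response may disappear or change sign between testing and use. These chips signal by losing a strand, which removes charge from the gel. They are also read under their calibration conditions, so the normal standard curve applies.

1. Use one chip lot throughout, because DNA loading affects the response.
2. Record a settled baseline, then keep incubation and rinse times identical, because the amount released depends on both. Leave the block at its set point to keep duplex stability constant.
3. Divide each current change by that chip's baseline current to reduce variation between devices.
4. Subtract the response to a drug-free excipient blank, which accounts for spontaneous strand loss.
5. Interpolate triplicate samples on today's curve. Dilute and repeat any above the top standard, since release levels off.
6. Multiply the mass concentration by the dilution factor and the volume used to dissolve one tablet. This gives the content to report.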